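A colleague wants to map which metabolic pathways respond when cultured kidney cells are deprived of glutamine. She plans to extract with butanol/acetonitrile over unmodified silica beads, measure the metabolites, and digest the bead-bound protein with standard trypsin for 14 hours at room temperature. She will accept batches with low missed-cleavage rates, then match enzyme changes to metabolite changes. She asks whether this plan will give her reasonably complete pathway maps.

Her maps can include only the enzymes she identifies, and the planned digest will leave avoidable gaps. With cultured cells prepared this way, the rapid trypsin protocol yields about 25–30% more protein identifications. The size of that gain comes from one cell line, and she can check it on replicate cultures at equal protein input.

Her acceptance rule would hide the loss. Overnight digestion leaves fewer missed cleavages among detected peptides, so it looks better while finding fewer proteins. She should assess batches mainly by protein and peptide counts and sequence coverage.

The extraction can stay. For each 100 µg of bead-bound protein, she should add 100 µL of the supplier's digestion buffer containing 5 mM TCEP and 20 mM chloroacetamide, followed by heat-stable rapid trypsin at 1:25. After an hour at 60 °C and 1,000 rpm, she should collect the supernatant, add 50 µL of 2.5% trifluoroacetic acid, and desalt.

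Heat alone is not known to produce the benefit. I recommend replacing the entire digestion before she collects any pathway data.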